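Picture a crisp band on a protein blot, just above the predicted mass. It looks like a membrane protein carrying sugars, but it can be an aggregate, made by heating the sample in harsh detergent.

Now picture a sequencing library meant to capture RNA ends. Some convincing tags contain the copying primer's own sequence, possibly because the enzyme copies that primer and then jumps templates. Both preparations manufacture something that passes for a finding. Try carrying that thought into synthesis.

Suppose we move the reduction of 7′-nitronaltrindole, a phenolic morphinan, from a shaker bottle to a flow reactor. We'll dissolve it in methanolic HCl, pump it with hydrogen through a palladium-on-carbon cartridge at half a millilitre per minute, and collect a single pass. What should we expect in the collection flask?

We're asking an active catalyst to touch just one group among many, and such treatment often makes extra species. The cartridge is our hot detergent, our copying enzyme. Any altered amine leaving it could pass for product, and we'd have less of the right compound than we thought.

Now for something you couldn't deduce. In batch hydrogenation with HCl buffer, this substrate can acquire one chlorine, probably on the phenol ring. We don't know how, and in flow it's only a suspicion. So take a positive-ion LC-MS before calling anything over-reduced. Expect your amine at 430, and look 34 higher for a three-to-one pair at 464 and 466. Better still, make up the feed from the free base, and swap the HCl for acetic acid.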